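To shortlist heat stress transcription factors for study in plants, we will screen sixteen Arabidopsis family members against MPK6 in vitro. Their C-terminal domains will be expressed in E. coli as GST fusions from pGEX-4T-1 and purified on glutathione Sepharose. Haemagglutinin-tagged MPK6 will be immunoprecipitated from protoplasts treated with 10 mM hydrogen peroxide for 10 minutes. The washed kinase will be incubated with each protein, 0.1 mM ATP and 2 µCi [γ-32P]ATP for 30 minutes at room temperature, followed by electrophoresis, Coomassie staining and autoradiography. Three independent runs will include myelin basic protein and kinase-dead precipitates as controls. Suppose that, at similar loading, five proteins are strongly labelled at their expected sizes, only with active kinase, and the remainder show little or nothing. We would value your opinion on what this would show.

The label begins as the terminal phosphate of ATP and can be transferred by any kinase on the beads. A co-precipitating plant kinase is therefore one possible source of signal. However, it would have to survive washing and be absent or inactive in the kinase-dead precipitates. That is possible for a partner activated by MPK6, but much less likely than transfer by the enriched MPK6 itself.

The phosphate could next land on something other than the transcription factor. Autophosphorylated MPK6 or a bacterial contaminant would run at a fixed position, whereas these bands follow the expected sizes of the fusions. The tag deserves more thought, because the pGEX-4T-1 linker can retain a Ser-Pro, the minimal MAP kinase motif, depending on the cloning site. Yet eleven similarly loaded GST fusions show little or no label, which makes the shared tag a poor explanation for five strong signals. The linker would matter chiefly if those five alone retained or created such a junction, which the construct sequences will show.

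Free ATP then separates from the proteins during electrophoresis, while phosphoserine and phosphothreonine survive staining. Band intensity reflects the number of sites as well as the rate of transfer, so it gives only a rough ranking. What has been left behind is the rest of each factor, including any N-terminal sites or docking surfaces, along with its plant partners. Some true substrates could therefore be missed.

The result would show that the C-terminal domains of five factors are in vitro substrates of activated MPK6, preferred over the others under these conditions, and they would make a sound shortlist. It would neither establish phosphorylation in plants nor exclude the other eleven. The next step is to map and mutate the Ser/Thr-Pro sites and test the full-length proteins for MPK6-dependent phosphorylation in plant cells.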